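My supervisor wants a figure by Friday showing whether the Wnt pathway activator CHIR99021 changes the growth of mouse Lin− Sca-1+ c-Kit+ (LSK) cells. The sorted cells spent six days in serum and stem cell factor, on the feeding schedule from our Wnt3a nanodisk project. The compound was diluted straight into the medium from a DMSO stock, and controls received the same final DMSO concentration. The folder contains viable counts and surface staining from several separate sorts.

My first question is whether the controls received everything that came with the drug. With Wnt3a on nanodisks, buffer alone would fall short, because the apoA-I/phospholipid particles can push up both total and LSK counts by themselves. That effect is not widely tested, but neither a negative β-catenin assay nor HDL's restraint of progenitors in animals rules it out. Such experiments need empty disks to avoid giving the cargo too much credit.

Here, though, only the feeding schedule came from that project. The drug went in with DMSO, and DMSO is already matched. There were no disks to contribute any growth, so the existing controls answer the question.

I'll multiply each well's viable count by its LSK fraction of viable cells, average the replicate wells, and calculate drug over DMSO within each sort. The figure will have one panel for total cells and one for absolute LSK cells, with paired tests on log counts. I can attribute a consistent difference to the compound, and the legend will say that LSK cells were defined by surface markers.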